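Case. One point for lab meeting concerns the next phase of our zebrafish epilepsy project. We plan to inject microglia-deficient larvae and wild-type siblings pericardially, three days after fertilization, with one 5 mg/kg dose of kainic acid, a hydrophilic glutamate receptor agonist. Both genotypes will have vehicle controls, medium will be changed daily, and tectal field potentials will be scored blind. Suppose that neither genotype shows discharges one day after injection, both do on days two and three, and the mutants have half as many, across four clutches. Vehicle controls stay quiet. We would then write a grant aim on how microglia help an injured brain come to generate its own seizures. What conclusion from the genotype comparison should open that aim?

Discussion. I am tempted to read this as injury, a latent period and then epilepsy, with microglia promoting the transition. Quiet vehicle controls argue against injection damage or baseline mutant seizures. Blind scoring and four clutches make observer bias or one odd family unlikely. I believe the difference, but calling the seizures self-generated requires the kainate to have gone.

Has it? With a molecular weight of 213, 5 mg/kg is about 23 µmol/kg, or roughly 30 µM across body water. Kainate can excite neural networks around a micromolar or below. Falling that far takes five half-lives, so clearance by day two needs a half-life under about ten hours. If it is a day, around 7 µM remains on day two and 4 µM on day three.

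A rodent would clear most of it quickly, but I know these larvae have only a simple pronephros and immature gills. A charged molecule injected inside them should not escape readily through skin. Daily medium changes prevent reuptake of excreted drug, which dilution already makes negligible, and do little about retained drug.

Doesn't the silent first day exclude direct action, since the body burden would be higher then? It counts against it, but not decisively. Brain exposure can lag, strong early exposure can suppress activity through depolarization block, and receptors and circuits mature rapidly between four and six days after fertilization. The brain could become responsive to a drug that never left. Mutants might then have half as many discharges because they respond less or handle kainate differently. Persistence is only a risk, but I think it a substantial one, and nothing in this design excludes it.

Before building the aim on spontaneous seizures, I would measure kainate by mass spectrometry in pooled, dissected brains of both genotypes on days one to three, with submicromolar sensitivity.

For now, the opening I can defend is this: “Microglia-deficient larvae show half as many delayed discharges after kainate injection, and we will determine whether this reflects a reduced response to continuing exposure or reduced development of drug-independent seizures.”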